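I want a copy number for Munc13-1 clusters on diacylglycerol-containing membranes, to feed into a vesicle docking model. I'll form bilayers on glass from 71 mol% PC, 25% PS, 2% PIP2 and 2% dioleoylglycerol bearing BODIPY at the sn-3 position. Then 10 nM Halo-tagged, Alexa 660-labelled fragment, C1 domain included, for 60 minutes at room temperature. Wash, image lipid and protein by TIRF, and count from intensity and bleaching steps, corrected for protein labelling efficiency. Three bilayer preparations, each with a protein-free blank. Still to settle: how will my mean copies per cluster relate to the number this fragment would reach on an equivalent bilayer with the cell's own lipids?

I first ask what separates this bilayer from the one it stands in for. At 2%, a dye could alter lipid packing somewhat, and on an acyl chain I would expect a modest effect. But this dye is at sn-3. In signalling 1,2-diacyl-sn-glycerol, that position carries the free hydroxyl, which hydrogen-bonds inside the C1 domain's binding groove. Attaching BODIPY there removes the hydroxyl and puts a bulky group where the lipid must fit. For the count to transfer, this would have to leave binding nearly unchanged, and I expect it to largely abolish specific recognition.

Would I notice? Not necessarily. With 25% PS and 2% PIP2, the fragment can still bind electrostatically, particularly if it includes the C2B domain, so I could see spots and clean bleaching steps. Any dye-rich patches might also collect protein nonspecifically. The protein-free blanks only measure background, the labelling correction only accounts for dark protein, and all three preparations share the same altered lipid. Nothing cancels the error, and I can't rescale the result, because the route of recruitment has changed.

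So I expect the mean to underestimate what this fragment would reach with natural DAG, probably with fewer clusters and counts close to those on a DAG-free bilayer. I can't predict the factor, and I wouldn't put this number into the docking model. I would use 2% unlabelled 1,2-dioleoyl-sn-glycerol, with a trace of labelled phospholipid to check the bilayer, or an acyl-chain-labelled DAG with a free sn-3 hydroxyl if I need to see the DAG itself. Running DAG-free and sn-3 BODIPY bilayers alongside would show how much clustering depends on real C1 recognition, and I would take the model's copy number from the unlabelled DAG condition.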